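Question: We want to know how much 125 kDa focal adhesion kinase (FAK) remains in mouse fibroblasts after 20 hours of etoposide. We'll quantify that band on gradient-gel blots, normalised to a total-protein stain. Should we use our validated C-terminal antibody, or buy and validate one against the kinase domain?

Best answer: Housekeeping proteins can change in dying cells, but your total-protein normalisation avoids that problem.

An antibody that recognises related proteins can mislead when they share the position being interpreted. With your treatment, cells transcribe FAK-related non-kinase (FRNK), a 40 kDa protein matching FAK's C-terminus, while losing FAK independently. Anyone interpreting the small band could mistake that for caspase cleavage.

You may well induce FRNK, but it runs far below your band and adds nothing at 125 kDa. Your question also doesn't depend on how FAK disappears. Use the antibody you have. Load treated and vehicle samples together, keep exposures within the linear range, and report the normalised full-length signal as a fraction of control across independent cultures.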